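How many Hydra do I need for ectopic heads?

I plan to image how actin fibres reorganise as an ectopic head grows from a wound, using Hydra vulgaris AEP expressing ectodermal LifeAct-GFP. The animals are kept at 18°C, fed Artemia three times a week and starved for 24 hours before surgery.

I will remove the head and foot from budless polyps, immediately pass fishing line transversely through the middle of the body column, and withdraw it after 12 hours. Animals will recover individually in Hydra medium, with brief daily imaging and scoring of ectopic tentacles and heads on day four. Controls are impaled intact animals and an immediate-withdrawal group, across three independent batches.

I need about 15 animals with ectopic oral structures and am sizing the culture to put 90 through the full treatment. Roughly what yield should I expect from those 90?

Fifteen out of 90 is about 17%, and you would need a true rate nearer 22% to reach that number nine times in ten. The question is whether your particular animals can deliver that.

The logic of the surgery is sound. Injury briefly activates Wnt signalling, the line keeps the wound from closing, and decapitation removes the main source of head inhibition. Using budless polyps largely rules out mistaking a bud for an induced head, and your controls separate prolonged injury from loss of the existing organisers. The feeding and temperature are ordinary, brief daily imaging is unlikely to do harm, and four days should be enough to see tentacles.

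My concern is the strain. Your reporter puts you in AEP, which is used for transgenics because it readily makes embryos. It is genetically distinct from the usual regeneration strains, such as 105, and I would not carry an induction rate across from them. The puncture is in a race with the oral cut, which is rebuilding an organiser and restoring inhibition during the same 12 hours. A somewhat shorter body column, faster recovery of inhibition or weaker wound response could leave nearly every puncture below the threshold for making a head. Normal head regeneration in your line would not settle this, because an oral cut has no such competitor. LifeAct-GFP itself worries me less, provided the animals heal normally.

Your three batches will reveal variation between days, but they all share that background, so they could agree very well on a yield near zero. Both controls are also expected to be negative and would not explain such a failure.

For planning, I would expect only a handful from the 90, possibly none, and would not count on 15. That is a judgement about risk, and I have little confidence in any exact percentage. Before expanding the culture, put about 30 of your reporter animals through the full treatment alongside 30 of strain 105 as a check on the surgery. Six or more responders in your line would make 90 to 120 reasonable. If only 105 responds, scaling up AEP is unlikely to be an economical way to get your heads.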